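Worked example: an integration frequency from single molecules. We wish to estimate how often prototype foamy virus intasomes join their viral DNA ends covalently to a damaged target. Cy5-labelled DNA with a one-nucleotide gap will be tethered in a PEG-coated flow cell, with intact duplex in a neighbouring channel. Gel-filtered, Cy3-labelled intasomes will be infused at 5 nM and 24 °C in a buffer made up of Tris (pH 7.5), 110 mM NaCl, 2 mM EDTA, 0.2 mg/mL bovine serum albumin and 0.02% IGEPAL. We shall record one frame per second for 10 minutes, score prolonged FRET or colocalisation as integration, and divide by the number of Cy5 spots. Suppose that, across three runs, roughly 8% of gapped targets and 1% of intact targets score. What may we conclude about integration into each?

Let's follow an intasome from the column to our count. It leaves gel filtration holding Cy3-labelled viral DNA ends, and we dilute it to 5 nM. Some complexes may dissociate or stick to tubing, although albumin, detergent and PEG should limit surface losses. The survivors reach a tethered target, where they can slide, leave or dock. A gap makes DNA easier to bend, so docking there may well be favoured.

Next we need the covalent step. Integrase uses two divalent metal ions in each active site to drive attack of the viral 3′ hydroxyl on the target backbone. Our buffer contains no magnesium or manganese, and 2 mM EDTA will sequester traces carried over with the diluted protein. The catalytic ions are exchangeable, so we cannot rely on any staying bound. Target capture can occur without them, but strand transfer cannot. The viral ends therefore remain unjoined.

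Now we reach the camera. Could a docked or stuck complex pass for a product? It holds Cy3 near Cy5, so it can give both prolonged colocalisation and FRET. In a working reaction, we would ask what share of the count this contributes. With catalysis blocked, it contributes essentially all of it. Bleaching and unlabelled complexes may make us miss some events, but correcting for those would only refine a binding measurement.

We therefore expect essentially no integration into either target. The 8% and 1% show roughly eightfold more frequent long-lived association with gapped DNA, subject to background, and do not tell us how often either would react with metal present. To measure that, we replace the EDTA with about 5 mM MgCl₂, keeping the EDTA condition as our binding control. We then strip off the protein, for example with SDS and proteinase K, count targets retaining Cy3, and confirm the joined products on a denaturing gel.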